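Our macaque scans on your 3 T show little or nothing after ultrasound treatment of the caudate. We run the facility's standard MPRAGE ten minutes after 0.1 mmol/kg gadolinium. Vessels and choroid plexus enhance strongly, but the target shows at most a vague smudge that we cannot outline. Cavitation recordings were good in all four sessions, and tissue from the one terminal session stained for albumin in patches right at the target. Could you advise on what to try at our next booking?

I would switch to a 3D T1-weighted fast spin echo (SPACE, CUBE or VISTA). The albumin shows that the barrier opened, and the bright vessels show that gadolinium arrived. MPRAGE can hide faint, patchy leakage, whereas spin echo often shows it better and darkens flowing blood. Spoiled gradient echo (FLASH) flattens the background but leaves bright vessels that mimic leakage. The gain varies between setups, so check it with step 4.

1. Start with TR about 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels (0.6 to 0.8 mm if noisy), using the smallest coil that fits. Coarse voxels average small patches away.
2. Scan before contrast and at about 10, 20 and 30 minutes, since slow leaks may need longer to accumulate. Keep position and gain fixed, then register the images and calculate percent enhancement.
3. Inject as soon after sonication as practical, because mild openings start closing within hours. Use 0.2 mmol/kg if your vet and protocol allow.
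4. Run your usual MPRAGE straight after the 20 minute scan, swapping the order next session. If only the spin echo shows the spot, the sequence was the problem. If both do, it was probably dose or timing.

Outline voxels more than about three standard deviations above the untreated caudate's mean enhancement. Inspect them in three planes, since slow veins and choroid plexus can stay bright.

If it remains faint, acquire T1 maps before and after contrast, which can quantify leakage too subtle to see. I would only consider raising the pressure if those also show very little.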